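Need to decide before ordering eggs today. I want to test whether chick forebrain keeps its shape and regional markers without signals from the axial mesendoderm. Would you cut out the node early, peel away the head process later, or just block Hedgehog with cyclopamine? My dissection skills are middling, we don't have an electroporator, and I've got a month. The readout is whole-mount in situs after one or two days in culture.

I'd remove the node early, at HH4 before any head process appears. Cut right across just ahead of it and discard everything behind, because a small hole can heal and regenerate a node. Grow the anterior piece on its vitelline membrane, using filter paper over agar-albumen. If your cut leaves a midline slot, push it shut and burn a close ring of spots into the membrane around the piece with a soldering iron, or the brain can invert for purely mechanical reasons.

Peeling at HH5 is better for testing maintenance after initial exposure, but is harder and easily leaves prechordal cells. Cyclopamine only tests Hedgehog, so keep it as a comparison or fallback.

Order three dozen eggs per session, expecting to lose half initially, and include intact controls. Fix at 24 hours first, since shape is unreliable by 48. Stain for SIX3, PAX6 and NKX2.1, and check for GSC and CHRD, as some prechordal cells may already have left the node.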